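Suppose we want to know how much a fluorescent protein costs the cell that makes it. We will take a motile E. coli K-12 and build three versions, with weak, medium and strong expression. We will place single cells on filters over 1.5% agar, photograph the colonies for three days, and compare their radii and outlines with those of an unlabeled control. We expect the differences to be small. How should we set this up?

Each outline you measure is the accumulated history of one cell and its descendants. Growth contributes to it, and so does anything else that affects where those descendants end up. You might think flagella could play no part over such stiff agar. But one motile K-12 strain, at any rate, makes visibly asymmetric colonies on these filters by 24 hours, and deleting its flagellin gene, fliC, makes them highly symmetric. Early movement across the filter is the probable reason, although the filament might also act as an adhesive or a scaffold. The deletion works whichever is true.

So your biggest decision is the parent. Make ΔfliC your default for the unlabeled control and for all three reporters, because an irregular edge can bury a small burden effect. You pay by losing motility and one ingredient of the colony matrix.

Next, get single founders. Keep an M9 culture growing exponentially, below OD600 0.6. Dilute a small aliquot enough to give separate colonies, and filter it onto a 5 mm PVDF disc with 0.45 µm pores. Look under the microscope to confirm that the cells lie apart. Put the disc in a 35 mm dish holding 8 mL of M9 with 5 g/L glucose and 1.5% agar, at 37 °C. Grown this way, the ΔfliC strain I described stays reproducible through 72 hours.

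Will your K-12 line do the same? That has to be tested, so do it before cloning. Grow about 20 colonies of the motile strain on your membrane and medium, and compare roundness and size at 24 and 72 hours. If they are round and alike, skip the deletion. If they are irregular, grow a matched ΔfliC strain next to them, and take it if it is rounder and varies less.

Someone studying flagella would have to keep them and accept uneven shapes. We are studying protein burden, so we plan all four strains on ΔfliC.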